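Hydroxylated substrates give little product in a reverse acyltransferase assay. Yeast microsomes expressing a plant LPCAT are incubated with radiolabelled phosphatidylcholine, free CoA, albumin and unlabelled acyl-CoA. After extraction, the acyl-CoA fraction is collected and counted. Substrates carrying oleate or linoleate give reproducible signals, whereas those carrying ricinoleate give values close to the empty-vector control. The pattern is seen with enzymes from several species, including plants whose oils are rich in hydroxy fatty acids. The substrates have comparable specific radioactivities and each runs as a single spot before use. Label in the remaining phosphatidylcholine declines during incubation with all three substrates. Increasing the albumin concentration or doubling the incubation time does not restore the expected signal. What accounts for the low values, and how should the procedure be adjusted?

Most likely, LPCAT does make ricinoleoyl-CoA, but thioesterases in the yeast microsomes hydrolyse it. They attack it faster than ordinary acyl-CoAs, and albumin barely protects it. The free ricinoleic acid enters the chloroform phase and is never counted, so a preferred substrate can look like the poorest. Loss of label from PC suggests that transfer is occurring, and longer incubation cannot help if the product is continually destroyed.

The possibilities, in order, are:

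1. The product is hydrolysed during incubation. Label will appear in free ricinoleic acid, depending on both LPCAT and CoA. Count that band too, as extra unlabelled oleoyl-CoA will not prevent the loss.
2. The product is lost during work-up. Being more polar, ricinoleoyl-CoA can elute in a C18 wash, and ricinoleic acid extracts poorly into hexane if you saponify before counting. Count the aqueous phase directly, weaken the washes or extract with chloroform, as appropriate.
3. A lipase or another acyltransferase removes the label. A yeast lipase would deplete PC in the vector control too, without needing CoA, while onward transfer would label TAG or other lipids.

One experiment separates these. Incubate LPCAT and vector microsomes for 0, 2, 5, 10 and 30 minutes, with and without the CoA scavenger DTNB in excess over free thiols. Simply omitting CoA is insufficient, because thioesterases regenerate it from the unlabelled acyl-CoA. Count both phases, any washes and the denatured albumin, which carries most of the acyl-CoA. Run the chloroform phase on TLC in hexane/diethyl ether/acetic acid (50:50:1). Include a ricinoleic acid standard, since it runs well below ordinary fatty acids. Alongside, add labelled ricinoleoyl-CoA to live and boiled vector microsomes at your working albumin concentration. Loss only with live microsomes indicates metabolism, whereas loss with both implicates the work-up.

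If hydrolysis is confirmed and DTNB suppresses release, report transfer as (acyl-CoA dpm + free fatty acid dpm − vector control dpm) / specific radioactivity, using the linear part of the time course and treating all three substrates alike. Check that this sum matches the loss from PC.

If the background is too high, try trapping the product as TAG with DAG and excess DGAT that accepts ricinoleoyl-CoA, or measure incorporation of labelled acyl-CoA into unlabelled ricinoleoyl-PC as an index of exchange.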